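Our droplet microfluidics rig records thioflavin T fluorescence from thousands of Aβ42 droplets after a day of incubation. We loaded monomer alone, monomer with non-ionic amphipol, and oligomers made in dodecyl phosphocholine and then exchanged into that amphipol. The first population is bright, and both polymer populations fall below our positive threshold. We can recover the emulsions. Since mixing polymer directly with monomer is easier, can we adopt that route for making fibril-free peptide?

Your two dim populations may have opposite contents. Oligomers trapped after forming in detergent can remain free of fibrils, whereas monomer in the same polymer can fibrillate heavily with little signal, possibly because polymer masks the dye's binding grooves. A droplet detector depends on dye binding just as a plate reader does, so counting more droplets cannot help. The evidence is qualitative and from bulk samples at pH 9, so check your own conditions.

Break each emulsion at the same age and recover the aqueous phase without pelleting its aggregates. Dilute to about 15 μM peptide if necessary, apply to glow-discharged carbon grids for one minute, and stain with 0.75% uranyl formate. Inspect several fields by electron microscopy. The bright population will show whether fibrils survive recovery, and polymer-only droplets will show what empty particles look like.

Reject the shortcut if it yields abundant fibrils. If it yields none, establish what it contains by size exclusion chromatography and limited proteolysis before switching. Meanwhile, label those droplets only as having low fluorescence.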